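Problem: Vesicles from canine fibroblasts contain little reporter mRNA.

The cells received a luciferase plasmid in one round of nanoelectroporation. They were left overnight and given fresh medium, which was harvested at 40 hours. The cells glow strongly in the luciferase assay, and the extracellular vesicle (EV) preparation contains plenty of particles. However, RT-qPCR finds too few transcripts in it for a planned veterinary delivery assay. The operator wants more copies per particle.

Likely cause: Such readings arise when medium is collected after most loading has ended. Following poration, EV mRNA can crest as early as cellular mRNA, around 8 hours, and then drop steeply. Particle output crests nearer 12 hours, and poration raises it even without plasmid. Bright cells and high counts therefore do not show that loading continues. The richest EVs may have left with the overnight medium.

Remedy: Find the harvest window before changing the construct.

1. Porate a fresh batch, and set up untreated and buffer-only porated cultures beside it.
2. Save and replace all the medium every 4 hours through 32 hours. Above all, keep the earliest fractions.
3. Purify small EVs from each fraction by size exclusion, and determine total particles, N.
4. Extract the RNA, digest with DNase and determine total transcript copies, M, using synthetic mRNA standards. M/N is that fraction's loading.
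5. Test any early peak with reactions lacking reverse transcriptase. If these show negligible signal, plasmid carryover does not explain it.
6. Add the fractions from time zero to each candidate endpoint. The yield is ΣM and the pooled loading is ΣM/ΣN. End collection where ΣM levels off while ΣN keeps climbing, because later fractions mainly dilute the product.
7. Verify full-length mRNA in the pool and luciferase production in recipient cells.

A provisional harvest of 0–16 hours is reasonable. Since the aim here is more copies per particle, also evaluate endpoints of 8 and 12 hours.

Limits: These approximate times rest on one human cell type and one device, so let the canine measurements decide. Repeat them if the cargo or pulse settings change. Loading may fade because cells recover from poration, but that link is unproven. Following phospho-S6 and LC3-II over the same intervals will show whether recovery coincides with the decline.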